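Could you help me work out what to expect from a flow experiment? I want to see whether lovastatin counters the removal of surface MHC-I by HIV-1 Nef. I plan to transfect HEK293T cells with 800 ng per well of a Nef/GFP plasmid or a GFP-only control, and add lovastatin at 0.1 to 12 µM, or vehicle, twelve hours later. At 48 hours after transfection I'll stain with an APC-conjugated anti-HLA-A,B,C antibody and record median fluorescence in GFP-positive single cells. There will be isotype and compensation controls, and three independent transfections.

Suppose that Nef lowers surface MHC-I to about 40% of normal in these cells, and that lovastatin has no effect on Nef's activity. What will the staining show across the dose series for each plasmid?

Let's follow the MHC-I. It is made in the ER and travels to the surface, while Nef diverts some towards lysosomes. We stain intact cells, so the internal pool goes uncounted, and the GFP gate leaves untransfected cells behind. Lovastatin could alter that traffic independently of Nef through cholesterol or prenylation, but we would see this in the GFP-only series, and a large shift is unlikely.

Next we harvest, and here toxicity could matter. Thirty-six hours at the top doses may round up or kill some cells. Detached cells get washed away, and dying ones can bind antibody nonspecifically. But we read a median per cell, so fewer cells does not itself mean a different signal. To mimic rescue, damaged cells or selective loss of strong Nef expressers would have to reshape much of the gated population. That is unlikely in HEK293T here, and a viability dye is an easy check.

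So we expect two roughly flat lines, with GFP-only cells near 100% of their vehicle value and Nef cells near 40%, from 0.1 to 12 µM. Both might drift slightly at the top doses, but their ratio should stay around 0.4.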